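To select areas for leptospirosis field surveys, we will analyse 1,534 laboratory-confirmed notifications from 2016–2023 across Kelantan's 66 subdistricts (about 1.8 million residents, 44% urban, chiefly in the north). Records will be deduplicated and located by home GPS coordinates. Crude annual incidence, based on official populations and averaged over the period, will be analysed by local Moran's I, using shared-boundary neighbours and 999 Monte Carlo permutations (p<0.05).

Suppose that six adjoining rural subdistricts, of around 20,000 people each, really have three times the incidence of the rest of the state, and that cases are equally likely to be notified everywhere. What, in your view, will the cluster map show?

The six subdistricts hold about 120,000 people. With their risk tripled, 1,534 cases over eight years imply a background incidence of roughly 9.4 per 100,000 annually and about 28 within the cluster. Each affected subdistrict should therefore accumulate around 45 cases, against 15 in an ordinary subdistrict of equal size.

Small denominators could produce spuriously high crude rates, but pooling eight years largely controls this. An expected count of 15 has a Poisson standard deviation near four, so 45 is far beyond chance. Even a subdistrict of 5,000 would need about eleven cases against four expected to mimic the excess, and a high-high classification would also require elevated neighbours. Such noise is very unlikely to rival or conceal the true cluster.

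Geometry matters more at the margins, because local Moran's I depends on the average of neighbouring rates. A member with three or more affected neighbours out of about five should be clearly significant, one with two would be borderline, and one with a single affected neighbour could be missed. Testing 66 areas at p<0.05 may also generate a few incidental flags, though these are unlikely to form a comparable block.

The map should show a high-high cluster over the six rural subdistricts, capturing the core and most or all members if they are compactly arranged. Some adjoining areas may appear as low-high outliers, and most of the state will be nonsignificant, perhaps with scattered low-low results. The high-high block, together with adjoining high-rate subdistricts, is a sound target for field surveys.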